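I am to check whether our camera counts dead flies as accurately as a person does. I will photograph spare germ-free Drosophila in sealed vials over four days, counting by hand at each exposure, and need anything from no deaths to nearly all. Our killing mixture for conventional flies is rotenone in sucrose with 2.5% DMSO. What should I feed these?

I would be giving cleaned animals a mixture designed for ordinary ones, and organisms removed from their usual surroundings often succumb more readily. Free hantavirus is likewise inactivated by a detergent that can leave infected cells infectious. Here, 2.5% DMSO may well kill some germ-free flies itself, which would exaggerate rotenone's toxicity.

But that only misleads someone assigning a cause of death. I am comparing two counts of the same vial at the same moment, and a fly killed by solvent belongs in both.

I'll use the usual mixture, photograph from the start, count without seeing the camera's totals, and compare the paired numbers across the range.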